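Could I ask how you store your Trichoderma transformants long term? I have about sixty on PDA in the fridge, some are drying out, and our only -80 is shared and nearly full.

I'd store them as conidia in 20% glycerol at -80, since all sixty fit in one cryobox.

Subculture the drying plates now onto selective PDA and let them sporulate in the light at 25 to 28 °C for about a week. If one looks dead, wet it with sterile broth and plate the scrapings. Single-spore any unpurified lines, then freeze about 1 ml of dense suspension each. Revive by scraping the frozen surface.

For a backup, or if you can't get the space, dry conidia on sterile filter paper and keep it sealed over silica gel at -20, where they last for years. Poor sporulators can go in as agar plugs in sterile water at room temperature.

Handle one strain at a time, as the spores travel, and check revival before discarding plates.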